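Read hastily, dim antibody staining in an old mouse marrow culture suggests extra blood lineages, since it vanishes when those antibodies are omitted. But the culture's mast cells bind antibodies nonspecifically, as matched antibodies against an irrelevant target reveal.

Similarly, a shortened form of the enzyme HUWE1 stops building ubiquitin chains when its carrier protein is left out, apparently proving that the carrier delivers ubiquitin. Yet a carrier unable to hold ubiquitin can support the reaction, for unknown reasons.

Both controls remove an entire thing to test just one of its properties.

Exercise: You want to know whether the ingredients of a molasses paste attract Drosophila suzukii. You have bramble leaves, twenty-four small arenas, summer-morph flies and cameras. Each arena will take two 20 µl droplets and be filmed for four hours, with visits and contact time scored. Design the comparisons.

Solution: A paste, like an antibody, has effects besides its advertised one. Its ingredients correspond to target recognition or ubiquitin delivery, and its moist bulk to simply having the protein there. Remove both, and the ingredients get credit for visits that a foodless blob would earn.

A water blank does just this, because these flies visit and linger at plain agar much more than at water. Pair the paste with 20 µl of additive-free agar, dispensed warm without scalding the leaf, at a concentration that stays raised for four hours. Use other arenas for agar against water, to measure the blank's own appeal. Randomise sides, supply drinking water separately, and report paste-to-agar ratios with confidence intervals, treating arenas as replicates.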